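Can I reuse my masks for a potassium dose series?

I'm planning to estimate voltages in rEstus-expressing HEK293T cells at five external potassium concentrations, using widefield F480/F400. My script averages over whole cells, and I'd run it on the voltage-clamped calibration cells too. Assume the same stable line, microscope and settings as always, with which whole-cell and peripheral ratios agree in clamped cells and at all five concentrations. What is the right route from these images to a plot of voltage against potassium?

Best answer: A fluorescence ratio reports membrane voltage properly when the pixels you average give the same ratio as the membrane does. In HEK293T cells with rEstus, that fails when a region takes in enough of the internal spots that light up at 400 nm while staying dim at 480 nm. The whole-cell ratio then falls below the rim ratio, and the cell looks too depolarized on a membrane-based curve.

You say the two ratios agree for this line, on this microscope, in every condition you will compare. That settles the choice of region, whatever the spots are made of. Your masks are fine, and the standard procedure applies.

1. Keep all five solutions at pH 7.4 and 23 °C. Use 400/10 and 480/10 nm excitation filters with a 525/50 nm emission filter.
2. Acquire six image pairs per field, exposing for 1 s at each wavelength. The ratio needs the first pair to stabilize, so average pairs two through six.
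3. Let your script place the same whole-cell mask on both averaged images.
4. Work out R = (F480 − background480)/(F400 − background400) for every cell. Give each channel its own accurate background value, especially the weak 400 nm one.
5. Send the clamped cells through that script, and fit their ratios across holding voltages to R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Here Rmax is the upper plateau, ΔR is the span, Vhalf is the midpoint, and k sets the steepness.
6. Turn each experimental ratio into a voltage with V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Flag ratios close to either flat end of the curve, where a little noise moves the answer a long way.

Finally, summarize the voltages for each dish and plot them against the logarithm of potassium concentration. Go ahead with the script as it stands.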